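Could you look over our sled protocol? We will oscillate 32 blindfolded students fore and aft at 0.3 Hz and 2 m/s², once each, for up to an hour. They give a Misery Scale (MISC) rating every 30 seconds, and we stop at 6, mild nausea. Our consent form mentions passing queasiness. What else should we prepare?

Prepare for vomiting, or stop earlier. Although vomiting is scored 10, the scale only orders symptoms. People can retch or vomit within 30 seconds of reaching 6, even after a plateau.

If vomiting is unacceptable, stop at the first rating of 5 or higher, or at 4 if avoidance matters more than data. Both are untested precautions and cannot guarantee prevention.

If you keep 6, expect nearly everyone to reach it. Multiply your headcount by a planning risk of 6–25%, which gives about two to eight students retching or vomiting. Rewrite the consent form and arrange bags and cleaning around the upper figure.

Either way, have students announce changes immediately, and never prolong a run because ratings look steady.

The evidence for that range is thin, so pilot your rule. Keep recording after the sled stops, count cases, and lower the threshold if needed. Ten uneventful pilot participants would still leave room for a risk of about 3/10.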